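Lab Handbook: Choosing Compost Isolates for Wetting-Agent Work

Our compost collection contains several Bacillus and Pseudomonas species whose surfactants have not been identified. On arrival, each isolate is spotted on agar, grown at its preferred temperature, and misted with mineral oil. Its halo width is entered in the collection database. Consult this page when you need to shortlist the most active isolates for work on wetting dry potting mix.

1. Test a colony extract from every candidate, including those with small halos. Halos favor surfactants that move easily across agar, so they can hide active compounds that remain by the cells. We do not know how often this affects these genera.
2. Grow paired plates for equal times and mist only one. This provides a matching halo and an oil-free colony.
3. Transfer that colony to 500 µL of sterile water and vortex for 10 seconds to release its surfactant. Equalize optical densities when growth differs, so that large colonies gain no advantage.
4. Deposit 20 µL on level Parafilm and photograph it one minute later. Active extracts spread into wider drops without having to cross agar.
5. Include water and 1% SDS, because they show what negative and positive drops look like.
6. Keep two rankings and repeat conflicting isolates, since an average would blur colony activity with surface reach.
7. Record an isolate as inactive only when it fails both tests, because water can extract very hydrophobic compounds poorly.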